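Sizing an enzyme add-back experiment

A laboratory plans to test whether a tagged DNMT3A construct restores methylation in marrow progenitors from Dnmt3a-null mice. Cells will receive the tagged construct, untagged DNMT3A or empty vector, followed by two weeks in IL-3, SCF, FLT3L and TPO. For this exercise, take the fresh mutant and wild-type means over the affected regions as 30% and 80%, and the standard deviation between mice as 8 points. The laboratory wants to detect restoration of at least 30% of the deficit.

Hypomethylated marrow progenitors can regain methylation during cytokine culture when they have functional DNMT3A, probably because these conditions sustain its expression. In Dnmt3b-null or Dnmt3a R878H/+ cells, the empty-vector arm therefore rises and leaves less for a treatment to correct. The cells in this exercise are Dnmt3a-null. Their controls should barely move, and the ordinary calculation from the fresh baseline is appropriate.

1. Fix the region list from the comparison of fresh mutant and fresh wild-type marrow. Use that list for all three cultured arms.

2. Take the fresh mutant mean, 30%, as the expected control. The whole 50-point deficit is available for rescue.

3. Convert the target into a difference. Restoring 30% of 50 points means a gain of 15 points, to a treated mean of 45%.

4. Calculate the replication. For two independent groups, 80% power and a two-sided 5% test, the number per arm is approximately 16s²/d², where s is the standard deviation and d is the difference. Here that is 16 × 64/225, or about 4.6. The approximation runs low for small groups, so plan on six mice per arm. No extra allowance for a rising control is needed.

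5. Culture and harvest all arms together. The empty vector accounts for transduction and handling, while untagged DNMT3A shows that the cells can be rescued and provides a benchmark for the tagged protein.

6. Express each result as (treated − C)/(W − C), where C is the measured vector mean and W is the fresh wild-type mean. Because C should remain near 30%, this will be almost the same as the fraction of the original deficit restored.

The expectation of a stable control rests on limited data, and the vector arm checks it at no added cost. If that arm gains appreciable methylation, inspect read coverage over the deleted exons for evidence of cells that escaped deletion.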